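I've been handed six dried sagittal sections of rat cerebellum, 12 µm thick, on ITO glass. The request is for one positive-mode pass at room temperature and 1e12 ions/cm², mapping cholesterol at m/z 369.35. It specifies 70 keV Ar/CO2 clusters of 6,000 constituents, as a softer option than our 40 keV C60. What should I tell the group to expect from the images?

My first thought is a brighter map, but that treats the share of molecules surviving as though it were the number detected. Whenever the number of shots is capped, the count is a product of how much each shot lifts off, how much of that is ionised, and how much holds together. Improving the last factor can cost more in the other two.

These clusters carry about 0.3 eV/u, not far above the 0.2 where yields fall away, whereas C60 carries about 56. C60 may simply eject more, though that explanation is unproven and couldn't have told me the winner. The ranking itself is known: in this kind of imaging, 40 keV C60 gives more m/z 369 than Ar/CO2, for all its fragmentation.

So I expect visible white-matter branches, softer edges and very little in the grey matter. The group could easily read that as a cerebellar cortex almost devoid of cholesterol.

I can't promise that C60 would fill it in, since labs disagree and some barely see grey matter with it. I'll propose starting with water clusters at 0.20 eV/u, roughly 20,000 molecules at 70 keV. Before committing the six sections, I'll compare beams on a spare at equal dose, averaging about five grey and five white areas for each.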